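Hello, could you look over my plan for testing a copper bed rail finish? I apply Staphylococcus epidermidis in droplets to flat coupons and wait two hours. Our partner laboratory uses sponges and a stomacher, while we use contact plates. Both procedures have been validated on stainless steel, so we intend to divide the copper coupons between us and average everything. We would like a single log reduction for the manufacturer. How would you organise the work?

Please plan on two log reductions, one for each method. Your steel validation does not carry over to copper, where contact plating can give 100–1,000 times more colonies than swabs, and sponges behave much like swabs. The likely explanation is that damaged cells revive on gel but are killed by wiping and stomaching. Your average would mostly reflect who received more coupons.

Have one laboratory run all four combinations of metal and method on replicate coupons. Keep area, exposure, medium and incubation identical. Plate all the sponge liquid, filtering it if necessary.

Within each method, efficacy is mean log10(steel count) − mean log10(copper count). Then obtain each metal's gap, G = mean log10(contact count) − mean log10(sponge count). The difference G(copper) − G(steel) tells you how much extra apparent killing comes with sponging. Empty sponge plates on copper make this a minimum.

Give the manufacturer both labelled figures, explaining that sponging is closer to standard efficacy testing. Nobody yet knows which better predicts what reaches a patient's hand.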